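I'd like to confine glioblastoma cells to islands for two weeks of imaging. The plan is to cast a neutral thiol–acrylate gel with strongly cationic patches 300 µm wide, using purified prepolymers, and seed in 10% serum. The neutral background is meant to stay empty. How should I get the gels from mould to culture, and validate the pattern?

Best answer: Your design relies on cells rejecting a freshly made material. Such rejection can come from the preparation, in which case it lasts only until someone cleans the material properly.

That applies to your background. Briefly rinsed neutral gels carry few of these cells, probably because unbound polymer or solvent remains even with purified prepolymers. Strong charge masks the suppression, so you could get crisp islands and wrongly credit the neutral network with repelling cells. Thorough cleaning can erase a contrast of more than tenfold.

Before patterning, cast plain discs of both formulations. Dialyze half against a large excess of water for several days, changing it daily, then disinfect for an hour in 70% ethanol. Wash all discs three times in sterile PBS, equilibrate in medium, seed together and count on days 3 and 7. If dialyzed neutral discs fill up while rinsed ones stay bare, choose another background.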